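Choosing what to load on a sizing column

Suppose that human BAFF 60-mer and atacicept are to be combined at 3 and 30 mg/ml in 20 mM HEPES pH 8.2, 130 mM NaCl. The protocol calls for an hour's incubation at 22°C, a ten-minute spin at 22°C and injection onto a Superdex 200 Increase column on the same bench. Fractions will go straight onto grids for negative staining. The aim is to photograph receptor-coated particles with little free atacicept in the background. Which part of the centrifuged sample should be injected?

Inject the supernatant, as for any routine purification. A concentrated mixture of these two proteins does precipitate when it is put on ice, and a cold spin then carries the complex into the pellet, which must be redissolved in buffer at room temperature. In this protocol, however, the incubation, spin and column are all at 22°C. The mixture is never chilled, so the complex stays dissolved and the spin simply removes debris. Load the clear liquid, collect the early peak ahead of free atacicept and prepare the grids from it.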